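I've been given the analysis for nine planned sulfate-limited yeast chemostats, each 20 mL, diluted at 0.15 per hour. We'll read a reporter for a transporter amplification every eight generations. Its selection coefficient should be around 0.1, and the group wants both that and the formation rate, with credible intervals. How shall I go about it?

Both numbers will rest on an account of the culture that I write in and the fit never questions. Any mistake in that account has to be balanced by the estimates, possibly without spoiling the curve. Lake ecologists face a similar risk: treat an ammonium tracer's labelled share as constant while microbes dilute it, and oxidation reads low, however well the bottles agree.

My reflex would be Wright–Fisher with matched effective population size. But that writes in non-overlapping generations and ignores both nutrient dependence and the initial grow-up. The formation rate can shift a sweep earlier or later, so it is well placed to hide bad timing. I couldn't deduce the size, but for glutamine-limited yeast chemostat dynamics near s = 0.1 the known outcome is a rate three to five times too large, a credible region that excludes the truth, and a correct s. Our factor may differ, but all nine vessels could make the locus look too mutable.

I'll model the vessel itself, then, with ancestor, amplification and rival beneficial mutants growing on the available sulfate. Poisson draws will handle division, washout and mutation. Simulations will begin at inoculation, with generations of ln(2)/0.15, about 4.6 hours, counted from when we start counting. I'll train a posterior estimator on 10,000–100,000 runs from broad log-uniform priors, repeat with an independent set, and report each vessel's estimates from that model.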